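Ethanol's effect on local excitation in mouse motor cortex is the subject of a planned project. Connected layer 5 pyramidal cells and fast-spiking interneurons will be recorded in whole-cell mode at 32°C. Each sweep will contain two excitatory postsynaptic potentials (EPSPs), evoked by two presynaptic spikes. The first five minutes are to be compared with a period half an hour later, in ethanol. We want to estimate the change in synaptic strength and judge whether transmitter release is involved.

Start from what sets the measurement. The mean first EPSP is approximately N × p × q, where N is the number of release sites, p is their release probability, and q is the response to one packet of transmitter. Anything that changes release during recording enters this product just as ethanol would.

Let U be the factor by which the EPSP would change between the two periods without treatment, and let E be ethanol's factor. Then late EPSP/early EPSP = U × E. The planned comparison assumes that U equals one.

For layer 5A pyramidal to fast-spiking pairs in rat somatosensory slices at 20–22°C, U approaches two within 20–30 minutes. The recorded presynaptic cell releases more, failures become scarcer, and the paired-pulse ratio (second EPSP/first EPSP) drops. Layer 2/3 pairs there generally have U near one. Neither value can be assumed for warm mouse motor cortex. If a similar rise occurs, however, it could hide depression by ethanol and falsely suggest that ethanol promotes release. U must therefore be measured.

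1. Record about five untreated pairs for 50 minutes from presynaptic break-in. Begin immediately, because holding the pyramidal cell while hunting for partners could leave the rise unrecorded.
2. Deliver two spikes at 10 Hz every 7–10 seconds.
3. Remove recordings whose access resistance varies by more than 15%.
4. Plot EPSP size against time, and compare size, failures and paired-pulse ratio in minutes 0–10 and 40–50.

If these pairs remain flat, U is about one and the original baseline stands. If they grow, U returns to one only between periods that both follow the plateau. In that case, report the first ten minutes as the initial state, stimulate until growth ends, and secure 50–100 flat sweeps before adding ethanol. Estimate E against those sweeps, and compare it with controls recorded and stimulated for equally long.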